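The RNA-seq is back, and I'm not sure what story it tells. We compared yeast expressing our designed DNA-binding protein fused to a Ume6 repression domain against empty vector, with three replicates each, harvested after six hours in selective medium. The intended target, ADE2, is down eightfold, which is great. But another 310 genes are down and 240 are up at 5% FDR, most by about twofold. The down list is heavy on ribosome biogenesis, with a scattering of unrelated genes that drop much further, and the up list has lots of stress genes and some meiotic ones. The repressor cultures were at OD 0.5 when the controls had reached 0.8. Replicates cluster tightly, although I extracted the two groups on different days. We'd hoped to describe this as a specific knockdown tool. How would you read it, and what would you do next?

The knockdown works, but you can't call it specific yet. Most of the changes look like the general slow-growth stress response, possibly from adenine shortage or fusion toxicity. The meiotic genes suggest that your Ume6 domain is competing for Sin3-Rpd3, while the strongly repressed, unrelated genes are your likeliest direct off-targets. Silencing even one essential gene could explain the slow growth. Extraction day is confounded with treatment, although it's unlikely to explain this pattern.

First, search those genes' promoters for near matches to your binding site. A nine-base site occurs about 90 times in yeast by chance. Then repeat with ample adenine, matched harvest ODs and mixed extraction batches, adding a binding-dead fusion and the DNA-binding domain alone. Changes that adenine rescues are downstream of ADE2, while those persisting with the dead fusion implicate the Ume6 domain or expression burden. Unrescued changes that need the intact fusion suggest off-target repression.

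If off-targets remain, lower expression and confirm binding by ChIP-qPCR before redesigning. Lower expression may not be enough, so if your site is short, try a longer one.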